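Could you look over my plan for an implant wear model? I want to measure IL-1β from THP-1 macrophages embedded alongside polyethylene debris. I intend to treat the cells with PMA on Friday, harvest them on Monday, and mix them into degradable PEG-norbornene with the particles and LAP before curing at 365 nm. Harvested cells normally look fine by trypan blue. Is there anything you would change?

Harvesting macrophages before casting is customary, but even healthy ones can die after photopolymerization that monocytes tolerate, perhaps from radicals. That damage could distort your debris response.

Reverse your schedule. On Friday, encapsulate untreated suspension monocytes, then give the cured gels 200 nM PMA for 72 hours. On Monday, wash at least twice and switch to PMA-free medium. Report IL-1β per viable cell.

Not every lab sees the same outcome, so first check live/dead staining through day 7, plus CD11b and CD68, both with and without debris.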